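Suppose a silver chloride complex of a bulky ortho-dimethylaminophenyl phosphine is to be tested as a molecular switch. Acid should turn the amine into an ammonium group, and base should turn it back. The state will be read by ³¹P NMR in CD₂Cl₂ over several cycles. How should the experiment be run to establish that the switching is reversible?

First protonate with 1 equiv of HCl at −70 °C, and never exceed −50 °C. In one such complex, this protonates nitrogen with silver retained, whereas triflic acid protonates phosphorus and ejects silver.

Base could let a detached ligand rebind, so recovering the starting spectrum cannot prove that the amine switched. The acidic state needs its own evidence. Bound silver splits phosphorus, so require a new split signal under proton decoupling, together with an N–H resonance. Reversal remains to be tested, so add prechilled base only after seeing both, and count only cycles that show them.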